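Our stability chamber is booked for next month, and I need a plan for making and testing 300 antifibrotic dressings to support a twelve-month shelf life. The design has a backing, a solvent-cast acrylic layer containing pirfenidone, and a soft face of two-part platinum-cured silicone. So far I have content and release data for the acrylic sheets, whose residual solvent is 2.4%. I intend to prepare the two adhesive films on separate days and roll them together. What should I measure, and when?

Change the assembly before filling the chamber, or you may spend a year ageing dressings that were faulty from the start. Silicone that has already set adheres weakly to acrylic and can be left behind on removal. Apply it uncured, so that it sets in contact with the drug layer.

1. Bring the solvent from 2.4% to below 1%, since it can interfere with curing. Try 80 °C for an hour, measure again, and reject uneven sheets.
2. Fasten the cooled sheets to a flat, heat-tolerant carrier with the acrylic exposed.
3. Blend equal amounts of the two silicone components and remove the air. Make only what you can spread in about half an hour at 25 °C.
4. Using a blade that overhangs the acrylic, apply 15–20 mg/cm². At 10 mg/cm², success depends on the process, which is too little margin for this batch.
5. Heat the sheets at 100 °C for 10 minutes, or at 80 °C for 20.
6. On a trial sheet, weigh punched discs and calculate (coated mass − uncoated mass) / area. Correct the blade gap accordingly.
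7. Cover the cured gel with low-density polyethylene and cut the dressings.
8. Stick several to a test panel and pull them away. Make the full batch only when nothing smears or stays behind. Otherwise, recheck solvent, coat weight and oven conditions.
9. Package the batch and test content, degradation products, release and clean removal at 0, 3, 6, 9 and 12 months at 25 °C. Use finished dressings for the baseline.

Pirfenidone can be expected to tolerate this heating and about a year at 25 °C, but your claim must rest on your own data. Evidence for the weak laminate bond covers only one material pair, so peel a few laminated pieces alongside if you want confirmation. Patient use also requires safety testing and validated sterilization.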